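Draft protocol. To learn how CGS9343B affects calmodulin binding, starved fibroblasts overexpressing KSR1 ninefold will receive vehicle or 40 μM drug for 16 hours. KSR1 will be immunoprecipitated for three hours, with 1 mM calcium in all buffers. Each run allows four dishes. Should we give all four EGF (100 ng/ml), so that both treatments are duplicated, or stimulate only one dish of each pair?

Comments. The familiar danger of losing calmodulin to a chelating buffer is met by the calcium that you include throughout.

More troublesome is that the first option measures an endpoint with no baseline. Whenever a trigger removes something, a high final reading can mean either that there was more initially or that removal failed.

In this line, EGF rapidly strips calmodulin from KSR1. CGS9343B blocks that step without altering resting binding, and the contrast persists through immunoprecipitation. Your duplicates would agree that the antagonist leaves more complex, and you might wrongly report that it promotes binding. Take the second option.

1. Beforehand, sample drug-free cells at 0, 1, 5 and 10 minutes of EGF, and choose a time when the loss is complete.
2. Run resting vehicle, stimulated vehicle, resting drug and stimulated drug, on at least three separate occasions.
3. Express calmodulin relative to precipitated KSR1, with resting vehicle set to 1.
4. Confirm that the resting values match, then compare the changes caused by EGF. Expect a drop of about 1 with vehicle and little or none with drug.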